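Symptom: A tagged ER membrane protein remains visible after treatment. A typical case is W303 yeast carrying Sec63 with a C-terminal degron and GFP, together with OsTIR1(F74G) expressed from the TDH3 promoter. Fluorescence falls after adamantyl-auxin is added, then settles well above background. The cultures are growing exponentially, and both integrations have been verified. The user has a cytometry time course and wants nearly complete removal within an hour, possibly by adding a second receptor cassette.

Likely cause: There may already be too much receptor. Compared with the moderate ADH1 promoter, TDH3 (GPD) offers no advantage and can raise both untreated degradation and the final residue. One unproven explanation is that excess receptor binds target and ligase separately. Only some targets are affected, so confirm the diagnosis as follows.

1. Omit the second cassette. Replace the existing one with integrated ADH1-driven OsTIR1(F74G), and build a weak RNR1 version for comparison. Do this before trying localisation signals.

2. Check that the degron faces the cytosol or nucleoplasm. Prefer mIAA7, which shifts untreated levels by roughly 10%, against 20% for AID* and 35% for mAID.

3. Dose all three strains with 0.5 µM adamantyl-auxin during growth. Sample at 0, 15, 30, 60, 90 and 120 minutes.

4. Alongside each signal, F(t), measure untagged cells, B, and tagged cells with no receptor, N. Report basal loss, 1 − (F(0) − B)/(N − B), separately from the fraction remaining, (F(t) − B)/(F(0) − B).

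5. Look up the target's abundance. Around the 80th to 90th percentile, even membrane proteins can decline by about 90% at 30 minutes and over 95% at 60, so a plateau above 10% needs attention. Allow two hours or longer for the top 5%. The most abundant proteins may lose only 10–50%, probably because synthesis keeps replacing them. Up to 5 µM auxin may help these slightly, but additional receptor will not.

6. Adopt the promoter that leaves the least target at one hour with acceptable basal loss.

7. If basal loss is still excessive, put the receptor under estradiol-inducible GEM-GAL control. Pre-induce briefly with 800 nM estradiol. Adding it together with auxin costs about an hour, and overnight induction causes more basal loss than ADH1.

These expectations come from a few abundant, C-terminally tagged proteins in W303. Repeat the promoter comparison for scarce targets or different growth conditions.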